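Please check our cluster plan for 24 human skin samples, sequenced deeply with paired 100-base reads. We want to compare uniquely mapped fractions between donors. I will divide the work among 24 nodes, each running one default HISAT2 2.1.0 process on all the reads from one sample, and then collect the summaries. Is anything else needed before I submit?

Your plan is sound. Parallel HISAT2 jobs alter unique counts when reads from the same sample are parcelled out to separate processes, which makes some multimapped reads appear unique while barely affecting the alignment rate. Here, every process receives an entire sample, just as it would if you ran the donors one after another on a single machine.

There is therefore no call for an extra comparison or special junction options. Use the same index and settings throughout, submit all 24 jobs and compare the unique fractions as you normally would.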